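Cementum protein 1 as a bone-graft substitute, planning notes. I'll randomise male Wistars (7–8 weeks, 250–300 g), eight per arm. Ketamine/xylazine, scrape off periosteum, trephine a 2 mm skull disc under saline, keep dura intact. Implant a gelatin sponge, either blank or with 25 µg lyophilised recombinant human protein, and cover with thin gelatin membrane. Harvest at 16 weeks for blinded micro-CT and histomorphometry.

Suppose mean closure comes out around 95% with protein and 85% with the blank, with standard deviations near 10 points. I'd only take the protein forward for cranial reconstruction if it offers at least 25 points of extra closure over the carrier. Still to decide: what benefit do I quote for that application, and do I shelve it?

I can't quote a benefit for cranial reconstruction from this design, and I shouldn't shelve the protein on these numbers. The defect is too small to test my criterion.

A 2 mm hole in a young rat's skull, with the dura intact, largely heals by itself within 16 weeks, even with the periosteum removed. With the blank at 85%, only 15 points remain available, so a perfect treatment would still fail my 25-point threshold. Randomisation and blinding make the comparison fair but can't remove that ceiling.

The observed difference would be 10 points, with a standard error of about 5 and a rough 95% confidence interval of −1 to 21. That appears to exclude 25, but only for a defect that was closing anyway. Reconstruction concerns gaps that won't close unaided, and there the protein could add a great deal or nothing. The late harvest would also hide any acceleration of healing.

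I'll switch to a critical-size defect, about 8 mm, taking care over the dura and sagittal sinus. I'll keep the blank sponge and membrane as the comparator, add an empty-defect arm to confirm poor spontaneous closure, and scale the dose to the larger sponge. Interim micro-CT at about 4 and 8 weeks will show the rate of repair, and I'll measure new bone volume as well as closure. The 25-point rule gets applied to that experiment.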